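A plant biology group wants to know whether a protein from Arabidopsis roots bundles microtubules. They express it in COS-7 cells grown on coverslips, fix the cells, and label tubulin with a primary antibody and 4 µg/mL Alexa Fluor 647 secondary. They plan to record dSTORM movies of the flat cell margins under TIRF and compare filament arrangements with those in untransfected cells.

The usual practice is to apply secondary at 1-10 µg/mL, and its weakness appears in specimens such as intact roots. There the wall restricts TIRF, deeper illumination excites unfocused dye, and crowded emitters overlap. The response is to keep the primary near 1 µg/mL and lower the secondary toward 0.04-0.1 µg/mL, stopping before filaments fragment. Outcomes differ among laboratories, so anyone imaging roots should verify that range by titration.

In this experiment, however, only the protein comes from a root. The specimen is a thin animal cell lying directly on glass, with no wall and no overlying tissue. TIRF confines excitation to a shallow layer, so the background that troubles whole mounts is absent. A hundredfold dilution would risk leaving gaps in the filaments.

The group should proceed at 4 µg/mL. They should wash, postfix, drive most dyes dark, and record well-separated blinks with drift correction. After the routine check that single microtubules are continuous and roughly 50-60 nm wide, they can compare bundling between the two groups of cells.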